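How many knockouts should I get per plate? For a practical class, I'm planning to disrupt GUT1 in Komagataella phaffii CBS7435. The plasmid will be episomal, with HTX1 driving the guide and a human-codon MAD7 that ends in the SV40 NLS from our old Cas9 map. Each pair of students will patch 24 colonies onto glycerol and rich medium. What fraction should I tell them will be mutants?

Expect few or none. Human-codon MAD7 disrupts GUT1 poorly in that set-up when it carries SV40. Replace the tag with the nuclear localization signal from K. phaffii Set7, at the C-terminus, and editing is far better. It still runs from about a fifth to nine-tenths of colonies depending on the codon optimization, so copy a human-codon sequence already validated with Set7, base for base, or compare several. Before term, transform the Set7 and SV40 versions side by side with the same proven guide, and give the class the better plasmid.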